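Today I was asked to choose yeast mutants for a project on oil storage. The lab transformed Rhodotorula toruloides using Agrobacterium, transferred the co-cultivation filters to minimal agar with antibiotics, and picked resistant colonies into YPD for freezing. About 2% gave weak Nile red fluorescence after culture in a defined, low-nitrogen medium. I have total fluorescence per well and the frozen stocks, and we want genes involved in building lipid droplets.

First I must see whether each hit grows alone on minimal medium. I will streak to bacteria-free single colonies on YPD, wash the cells, and spot equal numbers, well separated, on YPD, drug-free selection agar and screening agar. The parent goes on each medium too.

The original selection cannot answer this. Those filters were crowded with bacteria and untransformed yeast that could have leaked nutrients, though that is only a plausible mechanism. YPD would preserve any dependent mutant, and a nearly empty assay well would look lipid-poor. With our 2% hit rate, such strains could be fifty times commoner among hits than in the library.

Anything thriving only on YPD gets amino acid, vitamin and nucleobase pools, then the individual components of whichever pool works. I will measure biomass and fluorescence after rescue, supplementing the parent identically because extra nitrogen can itself reduce oil storage.

If both match the parent, I will file the strain as nutritional. Strains that grow normally yet stay dim will be my first choices for mapping and complementation.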